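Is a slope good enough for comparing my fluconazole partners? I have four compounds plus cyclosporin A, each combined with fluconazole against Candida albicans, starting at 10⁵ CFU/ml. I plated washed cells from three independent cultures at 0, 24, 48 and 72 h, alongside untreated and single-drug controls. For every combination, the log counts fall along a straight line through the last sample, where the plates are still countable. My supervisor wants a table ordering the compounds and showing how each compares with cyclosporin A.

Most people would fit a kill rate to each curve and sort by it, and with your data that is correct.

That approach fails when a slope from the first day or two stands in for what happens afterwards. Survivors of some fluconazole combinations, including those with cyclosporin A, can be multiplying again by 72 h, so partners with matching early slopes may finish far apart. Your counts, however, fall steadily through 72 h. There is no recovery for the slope to conceal, and straight lines from a common starting density give the same order as their endpoints.

1. Check that the untreated cultures grew and that neither drug alone accounts for the killing.
2. For each replicate, fit log₁₀(CFU/ml) = a − kt, with t in hours. The kill rate k is then in logs per hour.
3. Average the three values of k for each combination, and give their standard deviation or a confidence interval.
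4. Sort from the largest k to the smallest. Leave neighbours unresolved if their difference is small compared with the variation between cultures.
5. Divide each mean k by the mean for cyclosporin A. A ratio above one means faster killing than your reference.
6. Add the observed log reduction, log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), and mark the combinations that reach the conventional fungicidal threshold of three logs. The ratio alone does not tell readers whether that threshold was met.

State the strain, medium, doses and fitting interval in the caption, since the order applies to those conditions. You can make the table from the counts you already have.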